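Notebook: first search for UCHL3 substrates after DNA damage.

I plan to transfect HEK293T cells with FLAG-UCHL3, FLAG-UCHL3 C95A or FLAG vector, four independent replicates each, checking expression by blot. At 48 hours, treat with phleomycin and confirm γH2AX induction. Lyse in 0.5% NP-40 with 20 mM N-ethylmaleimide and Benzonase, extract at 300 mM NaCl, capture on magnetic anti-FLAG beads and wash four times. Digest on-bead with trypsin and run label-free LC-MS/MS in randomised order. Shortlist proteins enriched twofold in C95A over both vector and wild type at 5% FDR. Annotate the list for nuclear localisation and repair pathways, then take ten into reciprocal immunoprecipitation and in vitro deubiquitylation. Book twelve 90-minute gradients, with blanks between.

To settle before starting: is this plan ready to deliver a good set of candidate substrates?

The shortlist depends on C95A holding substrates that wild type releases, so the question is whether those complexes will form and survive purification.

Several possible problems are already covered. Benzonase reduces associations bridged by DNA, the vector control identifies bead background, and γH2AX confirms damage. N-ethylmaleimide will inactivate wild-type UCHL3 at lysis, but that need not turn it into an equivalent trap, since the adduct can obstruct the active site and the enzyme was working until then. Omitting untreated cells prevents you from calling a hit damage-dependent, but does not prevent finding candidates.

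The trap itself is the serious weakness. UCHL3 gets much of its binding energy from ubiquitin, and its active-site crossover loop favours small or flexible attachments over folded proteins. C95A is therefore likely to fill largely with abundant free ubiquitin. What does your filter do if that leaves the mutant worse at binding substrates than wild type? It discards them, however cleanly wild type recovers them. Principles alone cannot say whether this reversal occurs, but it has been observed in experiments on UCHL3. Under extraction conditions like yours, wild type retains Ku80, a protein it can deubiquitylate in vitro, while C95A loses detectable binding. Blockage by ubiquitin is inferred, and how many other substrates behave this way is unknown.

If you changed nothing, expression, γH2AX and replicate agreement could all look excellent. You would probably get a short list led by ubiquitin and its precursors, and might take that as proof that the trap worked. Meanwhile, a repair protein present in all four wild-type samples and absent with C95A would be dismissed as an ordinary binding partner. If your ten candidates then failed validation, you might conclude that UCHL3 has few repair substrates, with better candidates sitting in the rejected data.

Keep the experiment, but shortlist anything enriched twofold at 5% FDR over vector with either bait. Also blot a little of each pulldown for ubiquitin before digestion, and put wild-type-only binders first if C95A alone shows strong bands at 8–17 kDa.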